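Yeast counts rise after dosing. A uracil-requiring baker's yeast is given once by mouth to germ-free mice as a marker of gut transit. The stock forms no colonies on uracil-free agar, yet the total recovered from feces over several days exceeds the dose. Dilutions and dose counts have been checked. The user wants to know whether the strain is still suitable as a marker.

The usual check is replating with and without uracil, but this detects revertants and misses growth on traces of nutrient. Wash the yeast and measure growth across a twofold uracil series, including zero, beside an auxotroph these mice tolerate without expansion. Record where each first exceeds its unsupplemented control. If yours starts far lower, assume it multiplies in the gut and choose the more stringent strain. Recovered colonies that still require uracil argue against reversion. No safe cutoff is established, so check the replacement in the same mice on the same diet.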